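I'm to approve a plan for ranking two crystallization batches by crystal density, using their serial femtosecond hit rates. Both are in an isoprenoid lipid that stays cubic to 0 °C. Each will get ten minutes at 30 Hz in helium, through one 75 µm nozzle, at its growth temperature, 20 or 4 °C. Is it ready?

We'd be reading counts as concentrations without measuring the volume sampled. A soft material's thickness depends on how it flows after leaving the outlet, and flow depends on temperature. Our volume is set by the stream's width, and since this kind of lipid can run wider when cold, the 4 °C batch could win with no more crystals in it.

Probably because it stiffens, the cold phase forms lumps under the pulses where the warm one breaks off. The longer path can roughly double the hits. Counting indexed frames won't rescue the ranking, since those rise too, even though a smaller share of hits indexes. I'll ask for both batches to run at one temperature that their crystals tolerate. We'll film each with the beam on, average dozens of diameters, and compare −ln(1 − H) divided by mean diameter, where H is the hit fraction, reading this as density only after checking that the batches' crystals are similar in size and diffracting power.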